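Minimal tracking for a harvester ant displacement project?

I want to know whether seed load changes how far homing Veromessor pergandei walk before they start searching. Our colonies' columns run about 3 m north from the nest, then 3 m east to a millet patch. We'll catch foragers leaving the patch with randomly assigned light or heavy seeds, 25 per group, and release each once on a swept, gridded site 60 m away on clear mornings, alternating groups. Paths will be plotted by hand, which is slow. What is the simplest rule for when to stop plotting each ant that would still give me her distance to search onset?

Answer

The tempting rule is to stop at the first sharp turn, so consider whether that turn would really mark searching. An ant integrating your whole route should head southwest for about 4.2 m. But a column forager might aim first for an intermediate point, going west and then south. A right-angle criterion would score that corner as search at about 3 m in both groups, hiding any load effect beyond it. Your rule needs to let her round a corner.

A fixed time or distance is no better. Heavy seeds can slow ants, so a time limit would cut off that group preferentially, while a boundary would give all the long runners the same score. Heavy seeds may also cause stumbles and brief reversals, but those span centimetres, and a minimum size for the turn disposes of them. Familiar scenery is unlikely to steer anyone 60 m away, and clear mornings provide a good sky compass.

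What I can't dismiss is the missing trail. These ants normally return along a pheromone-marked column, and on swept ground they may run only part of the way before searching. If they all give up almost immediately, there is little distance left for load to change. Partial runs would still answer your question, provided you read them as distance walked off the trail, which need not equal her estimate of the distance home.

So stop plotting when she has come back half a metre from her greatest distance from the release point, or has closed a loop wider than a hand, whichever happens first. Search onset is the start of that turn or loop, and you measure along the plotted path up to it. A west-then-south run keeps taking her farther away, so it won't trigger the rule. I'm fairly confident this will serve, but plot the first three ants per group a couple of minutes longer to confirm that they make real runs and don't resume homing afterwards.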